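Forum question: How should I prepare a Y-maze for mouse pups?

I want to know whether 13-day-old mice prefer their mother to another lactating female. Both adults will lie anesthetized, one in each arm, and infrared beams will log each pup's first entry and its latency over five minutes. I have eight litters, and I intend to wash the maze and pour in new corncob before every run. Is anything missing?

Best answer: You could end up reporting "no preference" for pups that never left the stem. On entirely clean bedding, most mice this age may freeze even with their mother present, probably because the surroundings are unfamiliar.

Mix 30 cc of soiled bedding from the pup's own cage into every 100 cc of clean corncob. Spread it evenly through the stem and both arms so that it favors neither side, and lay a new portion after each wash. This ratio is only a starting point, so check that untreated pups move off in your maze.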